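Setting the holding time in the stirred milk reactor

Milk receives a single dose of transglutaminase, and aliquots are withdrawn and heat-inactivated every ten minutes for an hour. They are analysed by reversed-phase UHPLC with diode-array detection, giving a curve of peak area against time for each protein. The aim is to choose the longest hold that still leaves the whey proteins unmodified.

Reading a flat whey curve as survival could approve a hold that has already modified those proteins. Cross-linked products accumulate with time and probably elute under the whey peaks, which can then stay level or climb as monomers vanish. UHPLC still separates by hydrophobicity, so sharper peaks offer no guarantee.

1. Sample an enzyme-free vessel on the same schedule and inactivate identically, because heating alone can change whey proteins. Keep some unheated milk as well.
2. Calculate treated area ÷ control area at each time. An excess over one beyond repeatability marks interference, and a value near one remains ambiguous.
3. Load every time point on a non-reducing 4–20% SDS gel with milk protein standards. This is the deciding step, because linked proteins migrate apart from the monomers.
4. Measure whey bands by calibrated densitometry, since visual inspection cannot give a percentage. Choose the longest hold whose loss, including uncertainty, meets your tolerance.
5. Use the UHPLC casein curves to confirm sufficient reaction at that time, as they remain informative.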